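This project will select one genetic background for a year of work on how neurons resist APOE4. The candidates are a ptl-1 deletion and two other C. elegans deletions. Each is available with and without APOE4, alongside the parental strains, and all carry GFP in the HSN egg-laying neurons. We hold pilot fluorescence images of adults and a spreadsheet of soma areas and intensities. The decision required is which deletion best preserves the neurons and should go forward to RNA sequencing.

Candidates will be ranked on proximal axon path, checked against egg-laying failure. Soma measurements will not enter the ranking. Deleting ptl-1 alone makes somas look larger and dimmer without increasing bagging, so those measurements could lead us to reject a real suppressor.

**Animals.** All imaging groups will receive FUdR from mid-to-late L4, because internal larvae may distort neurons and excluding bagged animals would remove severe cases. We will image 80 to 100 animals per genotype on adult day 3.

**Primary outcome.** A blinded scorer, trained on controls, will examine the axon between soma and vulval muscles. A direct ventral run is normal, as is an anterior run with one right-angle ventral turn. Any extra turn near 90°, atypical stretch near 45°, or anterior hook is abnormal, even in an unbroken axon. We will calculate abnormal axons divided by scored axons and compare each combined strain with APOE4 alone by chi-squared test, correcting for three comparisons. Traced path length will provide support.

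**Separate outcome.** Blebbing, beading and absent processes or cells will also be scored blind, since they sometimes track dysfunction at this age. Because reporter dimming can mimic loss, missing somas will be checked by differential interference contrast.

**Validation.** We will score bagging in unsterilized siblings. An outcome will inform selection only if it orders genotypes much as bagging does, with deletion-only strains near control. This check is essential because the path criteria come from one laboratory and relate to function only across populations.

**Onset.** We will image L4 and day 1 animals and measure soma distance from the vulva and nerve cord. Defects at L4 or displaced somas will suggest a developmental cause. Later changes will be reported as age-related axon dysmorphia, without implying cell death.

**Decision.** We will sequence the background that most reduces abnormal paths while also reducing bagging. If those measures disagree, selection will wait for a repeat.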